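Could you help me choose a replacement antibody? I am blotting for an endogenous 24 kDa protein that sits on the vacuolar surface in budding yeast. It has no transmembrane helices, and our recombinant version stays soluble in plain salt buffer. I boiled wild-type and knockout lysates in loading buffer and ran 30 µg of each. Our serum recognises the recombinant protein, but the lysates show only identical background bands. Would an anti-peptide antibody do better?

What catches my eye is that your protein associates with a membrane and you have only seen it boiled. Heating in SDS can wipe out a faint band even from a soluble protein without transmembrane helices. That warning rests on one bacterial protein and may not apply to yours, but checking costs one gel, so hold the antibody order.

1. Break fresh wild-type and knockout cells mechanically, keeping them ice-cold with protease inhibitors, since heat will no longer inactivate proteases for you.
2. Mix with reducing Laemmli buffer and make two tubes per strain.
3. Give one tube 10–15 minutes on the bench and its partner 5 minutes at 95 °C.
4. Load equal amounts side by side straight away, including recombinant protein handled both ways.

Look for a band missing from the knockout, allowing for odd migration without heat. If it appears only unheated, your serum works and you should stop boiling. If neither treatment reveals it, try an unboiled membrane fraction and spike recombinant protein into unboiled lysate to measure the serum's detection limit.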